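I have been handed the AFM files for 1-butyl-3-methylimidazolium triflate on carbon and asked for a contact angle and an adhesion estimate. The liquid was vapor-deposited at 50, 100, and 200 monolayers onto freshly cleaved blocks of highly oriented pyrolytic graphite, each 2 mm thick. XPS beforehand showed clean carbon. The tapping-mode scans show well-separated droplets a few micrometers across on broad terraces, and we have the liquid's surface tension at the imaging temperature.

Can I take the solid under these droplets to be carbon? That becomes doubtful with a thin evaporated coating on a support such as indium tin oxide, because an ionic liquid can move the coating and uncover the support after XPS has been done. These samples are graphite through their whole 2 mm. There is no deposited film to lift and no second material to expose, so I will do the ordinary analysis at all three doses.

1. I will level each scan using the terraces, masking the droplets so that flattening does not distort their heights.

2. I will choose isolated, nearly circular droplets away from cleavage steps, which can pin a contact line. Trace and retrace should agree if the tip has not dragged the liquid.

3. I will fit a spherical cap to each droplet to obtain its height H and base radius a, then calculate θ = 2 arctan(H/a). Gravity is negligible at this size.

4. I will plot angle against droplet size and dose. If there is no trend, I can pool the values, giving the spread among droplets and among blocks separately. If there is a trend, I will report it.

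5. I will estimate the work of adhesion from the Young–Dupré relation, W = γ(1 + cos θ), using our surface tension γ and carrying through the uncertainties in both quantities.

In the write-up I will state the temperature, the imaging settings, and the time between cleaving and deposition, since graphite picks up airborne hydrocarbons. I will also give the usual qualification that the estimate assumes near-equilibrium angles and refers to the surface with any adsorbed liquid layer it carries. The existing files are enough for this job, and I can report the result as wetting on graphite.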